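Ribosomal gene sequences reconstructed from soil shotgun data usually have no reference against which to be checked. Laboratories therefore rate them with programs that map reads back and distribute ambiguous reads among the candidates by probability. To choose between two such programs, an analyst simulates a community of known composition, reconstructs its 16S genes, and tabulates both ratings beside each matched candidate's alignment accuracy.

A correct fragment nested in a fuller reconstruction may surrender all its reads and get the lowest rating. Because accuracy ignores redundancy, a pile of these fragments can decide which program correlates better. Flag each program's bottom ratings, checking that the accurate ones belong to nested, nearly readless candidates. Compute Spearman correlations with accuracy for all matched candidates, then again after excluding those flagged by either program. Always present both, since the exclusion depends on the ratings being judged. If the order changes, conclude that it depends on the bottom-rated candidates.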